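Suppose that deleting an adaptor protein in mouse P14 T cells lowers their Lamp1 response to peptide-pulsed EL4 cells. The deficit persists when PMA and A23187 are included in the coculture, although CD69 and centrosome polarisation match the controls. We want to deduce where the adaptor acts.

Write the signal with drugs and targets as L = B + D + T. Here B is background, D is the often modest drug-induced release, and T is the extra release elicited by targets.

Roughly, T = c × s, where c is the fraction making productive integrin contacts and s is their additional secretion. The drugs bypass the TCR without guaranteeing c. Low L can therefore follow from either poor contact or poor secretion. CD69 cannot decide, since drugs induce it without contact. Nor can polarisation, which survives integrin failure.

We therefore need unstimulated and drugs-only wells, also read at 90 minutes:

D = Lamp1(drugs) − B

T = L − Lamp1(drugs)

Faulty secretory machinery should lower D. Faulty contact should lower only T. Test the latter independently by dividing conjugated T cells by all T cells, then examining ICAM-1 adhesion and pulling on DNA tension probes, before invoking granules.

Because laboratories report differing results, verify the premises in control cells: D must be clearly positive, and LFA-1 blockade should shrink T.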